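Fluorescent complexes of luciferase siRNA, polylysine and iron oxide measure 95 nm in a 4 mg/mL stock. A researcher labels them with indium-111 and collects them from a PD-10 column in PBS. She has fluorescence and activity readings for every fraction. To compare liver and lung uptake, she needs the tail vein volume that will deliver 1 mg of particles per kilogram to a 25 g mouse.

The procedure follows from what produces each signal.

1. Lung activity includes both particles taken up and material mechanically caught in capillaries. Desalting into PBS can itself turn some electrostatic complexes into micron-scale aggregates. Direct injection may therefore add a trapping signal that organ counts cannot distinguish from uptake.

2. Fraction readings locate labeled particles without revealing their size. With the column equilibrated in about 25 mL PBS and fractions of about 0.2 mL, pool roughly 1 mL where fluorescence and activity peak together. Thin-layer chromatography checks that the indium is bound, but aggregates pass that test too.

3. The wanted particles are near 0.1 µm, and the aggregates are around ten times wider. A pore between those sizes separates them, so pass the pool through a sterile 0.22 µm PVDF filter. This fails if excess chelator swells the main population toward 200 nm, so use the least that labels efficiently.

4. Large objects scatter light disproportionately, so a prominent aggregate peak in dynamic light scattering does not give the mass you will lose. Expect to keep around 80%.

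5. Delivered mass equals injected volume times the concentration in the syringe. Dilution and losses change that concentration, so measure C in the filtrate against fluorescence standards of the same particles. It follows that V = dose × body mass ÷ C, here 0.025 mg ÷ C. If C were 0.2 mg/mL, V would be 125 µL, whereas the stock value would suggest only about 6 µL.

6. Injected activity equals V times the filtrate's measured activity per milliliter. Confirm that this suffices and that V is permitted.

This reasoning rests on one particle platform, and the biodistribution benefit remains an inference. Rehearse with stable indium, measuring recovery and sizing after each stage. Require a single final population with polydispersity below about 0.3, and free siRNA on an agarose gel only when heparin is added.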